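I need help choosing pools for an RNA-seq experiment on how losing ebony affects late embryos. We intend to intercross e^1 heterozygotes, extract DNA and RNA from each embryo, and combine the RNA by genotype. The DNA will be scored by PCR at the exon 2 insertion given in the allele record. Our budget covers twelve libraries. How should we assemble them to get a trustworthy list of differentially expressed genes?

Most people would pool by band pattern and start optimising replication. However, e^1 can produce a wild-type-sized band across its annotated insertion. Your control pools would then contain all three genotypes, and you would have no mutant pools. An extra transposon primer would still leave homozygotes confused with carriers.

Experience varies among laboratories, so amplify the site from your dark homozygous adults first. If the band is normal-sized, move to e^11, whose deletion of around 500 bp can be scored directly.

Outcross it for about six generations. Find the breakpoints by overlapping PCR and sequencing, and flank them so that wild type gives 950 bp and the deletion about 450 bp. Require both bands from known heterozygous embryos, since losing the longer band would put carriers into mutant pools. Check for approximately 1:2:1 segregation, then build six independent pools of each homozygous class.

Do not relabel mutant libraries because they contain abundant ebony reads. In e^11 the mRNA can rise although the protein is undetectable, so verify the stock by western blot.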